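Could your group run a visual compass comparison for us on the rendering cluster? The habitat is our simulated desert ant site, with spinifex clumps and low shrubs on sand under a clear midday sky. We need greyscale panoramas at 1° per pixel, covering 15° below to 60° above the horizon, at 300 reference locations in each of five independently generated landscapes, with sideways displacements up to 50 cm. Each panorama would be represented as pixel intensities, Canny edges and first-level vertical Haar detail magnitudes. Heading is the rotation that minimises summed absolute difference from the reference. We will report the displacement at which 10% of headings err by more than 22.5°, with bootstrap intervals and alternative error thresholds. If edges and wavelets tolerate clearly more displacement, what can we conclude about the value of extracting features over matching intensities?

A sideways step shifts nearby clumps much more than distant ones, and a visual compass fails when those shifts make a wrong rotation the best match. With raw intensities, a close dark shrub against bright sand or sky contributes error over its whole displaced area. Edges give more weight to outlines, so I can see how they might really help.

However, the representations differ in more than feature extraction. What happens to the clear midday sky in each? Canny and Haar details reduce it almost to zero, whereas raw pixels retain a large bright field. Every shrub pixel that falls on sky in the other view then incurs a heavy penalty, so the best rotation may simply line up the nearest silhouettes. That handicap could be reduced without extracting any features, just by darkening the sky.

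As designed, then, a clear win would show only that these encodings beat greyscale with its sky left bright. Bootstrap intervals and other error thresholds could confirm the gap without telling us its cause.

I would make the main baseline an intensity image with the sky zeroed and the ground and plants unchanged, applied to stored and current views alike, and report raw greyscale beside it. I would inspect a few masks to make sure that they spare bright sand. Only an advantage over that baseline would support feature extraction itself, and it is quite possible that none will remain.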